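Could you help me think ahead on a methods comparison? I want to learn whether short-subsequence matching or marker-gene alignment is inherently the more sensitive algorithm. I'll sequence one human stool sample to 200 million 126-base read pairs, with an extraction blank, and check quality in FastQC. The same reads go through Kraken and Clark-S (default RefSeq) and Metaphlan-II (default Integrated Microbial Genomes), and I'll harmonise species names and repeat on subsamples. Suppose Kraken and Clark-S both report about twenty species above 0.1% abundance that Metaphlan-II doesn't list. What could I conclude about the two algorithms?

I start with what makes a species appear in each list. Kraken and Clark-S report it when reads share short sequences with a genome in their database. MetaPhlAn2 reports it when reads align to markers chosen in advance from a different genome collection. A species without markers is invisible at any depth, so algorithm and reference change together here. The two programs that agree also share RefSeq, which makes their agreement weak corroboration.

Could markers simply be too small a target? At 0.1% of 200 million pairs, a species has about 200,000 pairs, or 50 million bases. That is roughly twelvefold coverage of a 4 Mb genome, ample for marker detection. If these species were present and well represented in its catalogue, MetaPhlAn2 should find them. By contrast, database differences could easily account for twenty gut species.

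I also wonder whether all twenty are there. Reads from an unrepresented relative, or from shared mobile elements, can be assigned to the same wrong RefSeq species by both programs. The blank won't reveal that, since the DNA really comes from the stool. If the algorithms were equally sensitive, I could therefore see exactly this result, and it would survive name harmonisation and subsampling.

I could conclude only that these pipelines, with their default databases, report different species. The likeliest cause is reference coverage plus some misassignment, and inherent sensitivity remains untested. I would check whether each of the twenty has MetaPhlAn2 markers, then map reads to its genome, looking for broad, even coverage at high identity. To compare algorithms, I would build all the databases from the same genomes, or at least restrict scoring to shared species, and spike in known reads at decreasing abundance, comparing detection at matched false-positive rates.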